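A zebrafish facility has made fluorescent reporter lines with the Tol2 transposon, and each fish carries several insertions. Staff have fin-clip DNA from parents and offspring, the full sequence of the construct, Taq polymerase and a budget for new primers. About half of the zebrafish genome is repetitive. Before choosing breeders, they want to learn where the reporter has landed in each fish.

**Question 1. How can they recover the neighboring DNA with two PCRs?**

They should order a primer pointing out of Tol2, with 26–32 matching bases, a melting temperature of about 65°C or higher, and a 5' tail of about 19 bases. They also need at least four walking primers, tested separately. Each consists of that tail, ten degenerate bases and a 3' six-base palindrome, preferably GC-rich.

The first PCR contains 30–40 ng DNA, 0.2 µM Tol2 primer and 0.3–0.5 µM walker. About twenty cycles annealing and extending at 72°C are followed by only one to three annealing at 55–65°C. This is diluted 20- to 30-fold into a second PCR with 0.4 µM tail primer, run for 23–29 two-step cycles at 70–72°C.

**Question 2. Walker sites vastly outnumber insertions. Why should the bands still be junctions, and what would change that?**

Counting sites ignores how seldom each is used. The walker is a mixture of about a million sequences, so its chance of priming a given site in a brief window is probably tiny. A strand already copied from Tol2 needs that luck once, but ordinary genomic DNA needs it twice. If the chance were one in a thousand, only one site pair in a million would yield a product. Routine nesting would thus usually be wasted work.

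The advantage fades as the walker gets more opportunities. The number of cooler cycles is therefore the setting to guard most closely, and it must not exceed five.

**Question 3. How should they check the outcome?**

They should carry each primer alone, and the pair, through both PCRs. Only the pair should produce sharp bands, though a light haze in controls is normal. Walker-only bands call for fewer cool cycles, while Tol2-only bands suggest mispriming or nearby inverted copies. If a known insertion is missed, they should lower the annealing temperature of the first twenty cycles. Nesting is for background that persists.

Because both ends share a tail, bands are cloned before sequencing. Reads should pass through the remaining Tol2 end into fish DNA, and offspring bands should trace to a parent. These checks matter because the evidence comes from one laboratory's maize work. Some insertions may be missed, and fish with a single copy may give more background.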